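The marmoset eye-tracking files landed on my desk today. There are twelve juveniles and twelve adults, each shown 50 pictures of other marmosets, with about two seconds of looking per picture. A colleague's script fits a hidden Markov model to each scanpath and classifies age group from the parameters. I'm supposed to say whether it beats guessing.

So few fixations will constrain these models loosely, and the fitter starts at random. One run therefore gives me just one possible answer. Fifty pictures needn't average that away, and shuffling ages won't show it, because the fitted parameters stay put.

I'll commit to seeds 1 through 10 and regenerate all the models each time, with matching state counts and order. With only 24 animals, I'll start from one principal component. For each picture, scaling across both ages, the component and the classifier all belong inside the training fold.

Every seed gets about 2,000 shuffles of age across whole animals, cross-validated again. I expect those to center on 50%. If they're far higher, I'm looking for a leak first.

My summary will have ten rows of mean accuracy, median accuracy, shuffled chance and p. If significance comes and goes, I'll write "fragile" and keep every row. I don't know how large the swings are in marmosets, but those rows will tell me. I'll also compare fixation numbers and lengths, which could differ even if decoding fails.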